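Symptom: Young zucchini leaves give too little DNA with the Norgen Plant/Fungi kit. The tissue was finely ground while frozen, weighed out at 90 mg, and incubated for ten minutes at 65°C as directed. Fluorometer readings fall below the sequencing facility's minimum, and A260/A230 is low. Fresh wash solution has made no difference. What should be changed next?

Remedy: Skip the heat block. Lyse for ten minutes at about 25°C, inverting two or three times, and leave everything else unchanged. In squash, this can roughly triple recovery, and A260/A230 tends to improve. Heating in this CTAB buffer may release mucilage that keeps DNA from binding to silica, so low yield need not mean incomplete lysis. The mechanism is unproven and the evidence comes from one laboratory, so confirm by fluorometry on powders divided between both temperatures. Expect no gain in Arabidopsis, and retain 65°C for grasses or SDS-based kits.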